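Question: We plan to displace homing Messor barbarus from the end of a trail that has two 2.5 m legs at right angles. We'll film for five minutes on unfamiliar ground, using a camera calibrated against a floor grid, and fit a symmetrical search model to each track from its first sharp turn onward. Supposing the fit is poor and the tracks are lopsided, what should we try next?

Best answer: Many would blame camera distortion, but your grid calibration should remove it.

Look instead at how you choose where search begins. Your marker is a change of direction, which is also something the normal route requires. Whenever continuing and giving up can produce the same movement, a cut made at that movement risks mixing the two.

Here, a run along the second leg's bearing would drag every supposed search to one side, and you might reject a perfectly good model. Displaced Veromessor pergandei make just such a switch without trail odour or known scenery, probably through path integration. For Messor it is only a suspicion, but your films can test it.

Before trying another model, divide the tracks at turns above 60° sustained for 20 cm or more. Measure each segment's heading from its own start, and run a Rayleigh test across ants. Retracing should show as second segments clustered on the inner leg's homeward bearing. Go by that bearing even if the first run is short, as Veromessor turns after roughly 40–80% of the leg. If the bearing matches, refit from the first segment whose headings scatter.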